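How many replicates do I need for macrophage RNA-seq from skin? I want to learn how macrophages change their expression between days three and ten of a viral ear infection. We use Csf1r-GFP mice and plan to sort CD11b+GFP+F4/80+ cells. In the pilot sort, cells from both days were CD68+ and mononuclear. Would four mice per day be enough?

Most people would sort that gate and compare the days, but no number of replicates will stop a change of cell type from resembling gene regulation. Ly6G+ cells, probably not of monocyte origin, can pass every check you list and become dominant in week two. That pattern rests mainly on one viral model, so repeat your pilot on both days with Ly6C and Ly6G (clone 1A8). Sort Ly6G− cells for your monocyte/macrophage libraries and collect Ly6C+Ly6G+ cells separately. If possible, check both fractions in separate CX3CR1 reporter mice. Then choose replicate numbers for the corrected gate.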